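**Testing metal release from food-contact elastomers**

Over ten days at 40 °C, some elastomers release far more lead or nickel into 50% ethanol than into 3% acetic acid, the usual worst-case food simulant for metals. Lead from polyurethane or a styrenic thermoplastic elastomer can be barely measurable in acid yet over 100 times higher in ethanol, turning a clear pass into a failure. Nickel from rubber can likewise exceed its limit in ethanol alone.

Acid remains the worse case for lead and nickel in some formulations, and usually for zinc and aluminium. Each liquid catches failures that the other misses.

The cause is unknown. Ethanol may extract metals bound in organic additives, or contamination during testing may inflate readings, but neither has been shown.

**Procedure**

1. Test each formulation in both 3% acetic acid and 50% ethanol. For worst-case metal screening, you can drop water and 10% ethanol.
2. Fully immerse separate duplicate pieces for each liquid in polypropylene tubes at 2 mL per cm², counting cut edges. Carry elastomer-free blanks of both liquids through every step.
3. Hold at 40 °C for 24 hours for food contact lasting up to a day, or ten days for longer contact. Do not shorten the longer test, because lead in ethanol can be unquantifiable after one day yet fail after ten.
4. Add ruthenium to the recovered liquid as an internal standard. Dilute tenfold with 3.5% nitric acid containing 200 μg/L gold.
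5. Sonicate the ethanol samples at 70 °C for 90 minutes and restore their volume with 3.5% nitric acid. Measure all samples by ICP-MS.
6. Compare each element's higher result with its limit. Benchmarks borrowed from plastics and metals are 10 μg/kg for lead, 20 for nickel, 1,000 for aluminium and 5,000 for zinc (25,000 in announced German rubber guidance). Assuming equal release per unit area, estimate concentration in use as measured concentration × (area/volume in use) ÷ (area/volume in the test).

**Check**

Compare lead and nickel across duplicates and blanks. If blanks are raised or duplicates disagree, find the source and repeat. Otherwise, if ethanol is higher, keep both liquids. If acid is equal or higher, acid alone suffices for that element, formulation and exposure. If you cannot run this check, use the higher result.

**Scope**

Whether the pattern holds in real milk or drinks, at other temperatures or for silicone is not established. However comfortably an elastomer passes in acid, test it in 50% ethanol too before clearing it for dairy or alcoholic foods.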